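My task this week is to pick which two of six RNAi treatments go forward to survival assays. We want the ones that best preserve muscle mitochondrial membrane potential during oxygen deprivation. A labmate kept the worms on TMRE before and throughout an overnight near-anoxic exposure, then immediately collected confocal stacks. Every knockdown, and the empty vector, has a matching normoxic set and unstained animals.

Most people would rank the knockdowns by mean TMRE brightness and take the top two. But hypoxia produces mitochondrial protein aggregates that TMRE also stains, even in wild-type worms. A knockdown that worsens aggregation could look protective, and I would spend the survival assays on the wrong genes.

So I'll rank on the signal outside the puncta. After subtracting the unstained background, I'll draw permissive mitochondrial masks on in-focus slices. I'll tune a detector for compact, locally bright spots against blinded annotations and use it unchanged on every treatment. I'll enlarge the spots by about one resolution width and delete them. Each worm's score is its remaining median divided by the same-day normoxic value for that knockdown. Puncta per field and excluded area go in separate columns.

This correction still needs validating, so I'll see whether the ranking shifts without exclusion or with other detector settings. Before committing, I want FCCP to collapse the finalists' retained signal, and an aggregate reporter to confirm that I haven't been removing polarized fragments.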